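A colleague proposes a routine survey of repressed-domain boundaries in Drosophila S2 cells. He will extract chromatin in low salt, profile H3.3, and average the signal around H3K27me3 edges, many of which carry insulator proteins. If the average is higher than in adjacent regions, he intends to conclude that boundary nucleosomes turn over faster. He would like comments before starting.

A low-salt H3.3 profile records the particles that deposition and removal leave in place and that extraction recovers. It is therefore a measure of abundance. In S2 cells, its average peaks where metabolic labeling of new histones dips at dCTCF-bound boundaries and several other classes, including one without a clear insulator association. At GAGA factor sites, the signals rise in step. His inference would thus contradict labeling for part of his set.

Why do they diverge? Boundary nucleosomes might be replaced slowly while favoring H3.3. Alternatively, the scarcity of nucleosomes there could reduce labeling while low salt preferentially recovers the remaining H3.3 particles. Neither explanation is established, and the decision doesn't depend on choosing one, because neither makes the peak evidence of faster turnover.

He should divide the boundaries by proteins bound within 1 kb, then compare average H3.3 with S2 labeling across each group and its flanks, showing nucleosome density alongside. I recommend proceeding with those additions and reporting the H3.3 peaks as enrichment.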